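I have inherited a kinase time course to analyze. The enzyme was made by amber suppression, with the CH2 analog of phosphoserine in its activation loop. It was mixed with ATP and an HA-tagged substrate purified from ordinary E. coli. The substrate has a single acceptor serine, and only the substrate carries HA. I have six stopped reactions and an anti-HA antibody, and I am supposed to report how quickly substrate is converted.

Phos-tag should separate product from starting material, but I need to choose a running time. When the protein being measured contains the CH2 analog, its band can sit far above the serine and phosphoserine forms and lose definition in a long run. For that measurement I would stop early and leave the lower pair together.

What will my blot actually show, though? The antibody sees only substrate, and the substrate gets a normal phosphate from ATP. The analog stays in the enzyme, which is invisible here. I can use the conventional procedure, and I do need serine and phosphoserine fully apart.

1. I will prepare unreacted substrate and, in fresh reactions, a no-ATP control and an extensively phosphorylated sample. Half of that last sample will get phosphatase.
2. I will check whether the stop solution contained EDTA and clean up the samples if it did, since it would interfere with the gel's metal complex.
3. Using the controls, I will find a run long enough to leave clear space between the two substrate forms. Then I will run all six time points under those conditions.
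4. I will soak the gel in transfer buffer with EDTA, rinse it in buffer without, transfer, and probe for HA.
5. I will accept the slower band as product if it requires ATP and vanishes with phosphatase.
6. From an unsaturated image, I will subtract background and calculate product / (product + unreacted substrate) in each lane.
7. I will multiply each fraction by the starting substrate concentration, plot that against time, and fit the early linear portion.

That slope is the rate to report. If the curve is already bending at the first point, I will repeat with earlier sampling or less enzyme.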